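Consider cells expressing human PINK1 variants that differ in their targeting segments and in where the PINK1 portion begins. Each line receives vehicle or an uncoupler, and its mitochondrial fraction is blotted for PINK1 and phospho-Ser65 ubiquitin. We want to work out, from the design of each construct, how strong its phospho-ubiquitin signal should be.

With substrate supply and turnover equal, signal roughly follows PINK1 abundance multiplied by the fraction activated. Stabilization raises only the first factor. The second apparently requires TOM complex engagement and an intact predicted helix, beginning at Ile111, packed against the C-terminal extension. Direct outer membrane anchors bypass TOM, so abundant protein can give undetectable phosphorylation even after depolarization, despite reported Parkin recruitment. Therefore, predict from route first and boundaries second. Because findings vary among laboratories, check anchored against HSP60-targeted PINK1(111–581) at matched expression in knockout cells, with and without depolarization.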